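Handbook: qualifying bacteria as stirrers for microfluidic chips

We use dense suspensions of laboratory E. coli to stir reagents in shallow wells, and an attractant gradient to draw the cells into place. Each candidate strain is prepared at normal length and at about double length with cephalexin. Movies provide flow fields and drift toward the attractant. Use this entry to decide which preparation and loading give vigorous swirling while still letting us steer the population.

Steps 1 to 3 matter most. Ranking preparations straight from their movies could reward sticky cells whose clumps resemble coordinated flow.

1. **Look for aggregates at both lengths.** Use microscopy or settling at the heaviest loading and longest chip run. Cephalexin can strongly promote Antigen 43 adhesion, which dilute swimming tests miss and normalization cannot remove.
2. **Remove the cause.** If Antigen 43 is responsible, switch both preparations to Δflu so that they share a background. Keep strains that already stay dispersed, and remember that some use other adhesins.
3. **Validate the replacement.** Untreated, it must resemble the parent in swirling and chemotaxis. Elongated, it must swim normally without clumps. Otherwise, differences still cannot be assigned to shape.
4. **Scan loading and depth.** Use volume fractions from about 0.0005 to 0.1 at several well heights. Confirm the gradient with dye and measure density where you film, because the attractant moves cells around.
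5. **Score the flow.** From the transformed velocity field, calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩) for imaged area A. The dense-sample peak q* gives a vortex size of π/q*. Subtracting the dilute value from E(q*) isolates the collective amplitude.
6. **Remeasure speed v₀ at each loading.** It can change twofold. For long cells in differential dynamic microscopy, read only the low-q plateau to avoid underestimates.
7. **Score the steering.** Divide drift by the motile fraction and v₀², then by that preparation's dilute coefficient. This separates crowding from the advantage long cells have when alone.
8. **Plot steering against amplitude.** Overlapping curves suggest that length acts through flow, which probably disrupts sensing by turning cells. Choose a loading that meets both needs.

Allow for steering to decline above roughly 0.01, by as much as two orders of magnitude. Longer cells may swirl no more, or less, and well height tends to set vortex size. These guides have limited support, so confirm them in the chip, especially for longer filaments.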